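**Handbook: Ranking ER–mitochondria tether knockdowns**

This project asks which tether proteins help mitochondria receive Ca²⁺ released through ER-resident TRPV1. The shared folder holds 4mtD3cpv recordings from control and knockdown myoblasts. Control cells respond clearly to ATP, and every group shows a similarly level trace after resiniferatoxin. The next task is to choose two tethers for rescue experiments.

1. Repeat the recordings with mito-R-GECO1 before ranking. The less sensitive 4mtD3cpv can report ATP yet miss a slow leak, making all knockdowns look alike.
2. Titrate resiniferatoxin against an ER sensor, because intracellular TRPV1 may require about 10 µM.
3. Capture a baseline and the first several minutes after addition, since half an hour of exposure can lower matrix Ca²⁺.
4. Confirm a rise in control cells and check matrix pH, because this sensor choice rests on one cell line.
5. Rank by loss of the early, baseline-normalized rise over vehicle, which reflects transfer.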